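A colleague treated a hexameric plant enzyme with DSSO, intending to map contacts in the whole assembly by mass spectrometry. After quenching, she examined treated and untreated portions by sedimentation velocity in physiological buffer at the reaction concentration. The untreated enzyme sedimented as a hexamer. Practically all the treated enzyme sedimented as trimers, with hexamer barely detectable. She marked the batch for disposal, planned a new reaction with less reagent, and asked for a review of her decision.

Her decision is sound. Rejecting a cross-linked batch is premature when the only sign of subcomplexes comes from a native gel. A weakly associated complex can stay together in the tube after DSSO treatment and yet separate during electrophoresis, so such bands need checking by size-exclusion chromatography.

Here, however, the trimers were measured by sedimentation, in physiological buffer and at the working concentration. No gel was involved, and the control stayed whole under the same conditions. The treated enzyme has really dissociated in solution. A column would answer a question she has already settled, and there is too little hexamer to be worth recovering.

She should discard the batch as planned and set up small reactions over a range of lower DSSO concentrations. One portion should receive only the solvent used for the reagent, in case that contributed. She can then quench, repeat her sedimentation measurement, and scale up a condition that gives cross-linking while preserving the hexamer. Digesting the present material would mainly tell her about free trimers.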